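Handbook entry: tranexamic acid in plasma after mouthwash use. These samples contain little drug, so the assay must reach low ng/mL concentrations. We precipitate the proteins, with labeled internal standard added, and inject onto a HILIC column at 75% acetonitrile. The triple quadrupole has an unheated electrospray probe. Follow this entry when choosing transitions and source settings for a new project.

1. Scan m/z 158.2 and 199.3 on-column, because the heavier acetonitrile adduct may overwhelm [M+H]⁺.
2. Track both while varying nebulizer and LC flows. Increasing these can erase 158.2 even when overall signal climbs.
3. Apply strong drying and rescan, since the adduct may survive it.
4. If it remains dominant, quantify with 199.3 → 95.1 against the labeled standard's adduct. This can lower the quantification limit roughly sixfold.
5. Lock the settings and verify accuracy within ±20% and CV at most 20% at your limit, because low-level performance is not well established.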